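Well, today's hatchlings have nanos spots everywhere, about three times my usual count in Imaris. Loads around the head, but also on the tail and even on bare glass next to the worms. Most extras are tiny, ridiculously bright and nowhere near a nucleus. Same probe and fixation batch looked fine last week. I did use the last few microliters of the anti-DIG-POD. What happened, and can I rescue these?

Those are almost certainly antibody aggregates from the bottom of the anti-DIG-POD tube. Each clump carries lots of peroxidase and makes a tiny, intense tyramide deposit. Spots on bare glass cannot be nanos expression. Precipitated tyramide or particles in the block are the runners-up.

There's a good chance you can rescue the counts. Deposited tyramide is covalently bound, so washing only removes loose debris, but a few washes in PBS with 0.3% Triton and remounting on clean glass are worth trying on a couple of worms. Save your current stacks first.

In Imaris, mask out everything beyond the animal and set the spot diameter from real positive cells. Then exclude objects that are too small or lack an associated DAPI nucleus. Surfaces with a volume filter may work better than Spots, since a brilliant speck can pass the Quality threshold easily. A real cell should show cytoplasmic signal around a nucleus over several optical sections. Avoid excluding the whole head, because some nanos signal near the eyes can be real.

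Tune the filters on a few animals, check that they preserve last week's counts, then apply them unchanged to every group. Verify a few by hand, blinded. If specks obscure the cells, or you need intensity measurements, stain spare hatchlings from that fixation instead.

For the next run, use fresh antibody, spin it at top speed in a microfuge for ten minutes at 4 °C and pipette from the top. Filter the blocking solution and make the tyramide working solution fresh. Include a few no-probe worms, plus a few without antibody. Specks only in the no-probe control implicate the antibody, while specks in both point to the tyramide or buffers. From now on, leave the last few microliters in the tube.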